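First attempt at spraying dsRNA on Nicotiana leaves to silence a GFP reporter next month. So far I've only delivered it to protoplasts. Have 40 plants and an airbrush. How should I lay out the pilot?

Make it a test of delivery, because the cuticle and cell wall often stop RNA that works in protoplasts. I'd use eight groups of five plants.

1. Assign six groups to GFP dsRNA or unrelated dsRNA of similar length, each delivered three ways: in water, with 0.05% Silwet L-77, or with Silwet after gentle carborundum abrasion.
2. Leave one group untreated, and agroinfiltrate the last with a GFP hairpin as a positive control.
3. Use plants three to four weeks old, ideally a homozygous line such as 16c. Mark two young leaves each and apply about 20 µg in 100 to 200 µl per leaf.
4. Start at about 2 bar from 2 to 5 cm. Practise with dye on spare leaves, spray controls first, and randomise positions once dry.
5. Photograph under blue or UV light at fixed exposure on days 0, 3, 7, 14 and 21, including new growth. Dead tissue also loses GFP, so look for red chlorophyll fluorescence in living patches.
6. Harvest one marked leaf around day 5 for RT-qPCR, using primers outside the dsRNA region so residue can't amplify. Treat each plant as one replicate.

If only the hairpin works, try synthetic 22-nucleotide GFP siRNAs with abrasion or higher pressure, as they have a better record than sprayed long dsRNA.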